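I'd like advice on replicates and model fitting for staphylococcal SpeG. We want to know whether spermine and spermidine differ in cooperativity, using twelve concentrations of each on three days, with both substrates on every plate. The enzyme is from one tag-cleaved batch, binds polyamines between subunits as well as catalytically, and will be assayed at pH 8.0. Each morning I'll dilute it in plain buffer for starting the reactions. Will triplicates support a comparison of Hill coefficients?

Day-to-day drift is the familiar threat, but having both substrates on each plate takes care of it. More important is that all your replicates share one history, in which the enzyme is kept apart from a substrate that also regulates it. If a protein activates gradually, and does so sooner at higher substrate concentrations, its curve can turn sigmoidal for that reason alone. Replication only makes such a result more precise.

Something like this probably happens with SpeG, although the mechanism isn't settled. A polyamine-free start can raise apparent cooperativity and lower efficiency by around a thousandfold. You might confidently call both substrates cooperative, whereas primed enzyme is hyperbolic with spermine and keeps a Hill coefficient near 2 with spermidine.

Change the handling before fixing the replicate number. Prepare separate 100 µg/mL stocks in 4 mM of each polyamine and freeze aliquots at −80°C. Each day, make 40× stocks in 0.4 mM, aiming for 1 nM final monomer with spermine and 2.5 nM with spermidine. Dilute twentyfold into twice each test concentration, pre-incubate, and start with an equal volume of 2 mM acetyl-CoA. Use a pilot to find when longer pre-incubation stops mattering, to compare matched unprimed wells, and to see whether triplicates give enough precision. Then fit the primed curves with the Hill coefficient free and fixed at 1, counting the 10 µM carryover, and state the order of addition beside the results.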